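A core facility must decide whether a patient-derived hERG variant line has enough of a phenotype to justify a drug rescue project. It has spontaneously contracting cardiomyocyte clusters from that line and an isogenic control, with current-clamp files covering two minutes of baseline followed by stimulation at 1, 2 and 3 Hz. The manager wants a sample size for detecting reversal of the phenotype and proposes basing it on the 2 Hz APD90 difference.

For 80% power at a two-sided 0.05 level, each group needs roughly 16σ²/Δ² independent observations, where σ is the standard deviation and Δ the difference to reverse. Halving Δ quadruples the requirement, so its origin matters most.

APD depends on channel properties, cycle length and probably starting voltage. Altered hERG deactivation can shift that voltage late in diastole. Pacing equalises cycle length but also pre-empts the shift, potentially shrinking Δ. Furthermore, a cluster follows only if it recovers between stimuli, so fast rates trim away long APDs.

It follows that Δ should be estimated twice, from baseline beating and at 1 Hz, averaging at least ten consecutive stable beats. Report capture fractions at faster rates. If the longer-APD line beats more slowly, estimate spontaneous Δ at overlapping cycle lengths. Check for depolarised take-off, reduced upstroke velocity and prolonged APD20, with take-off converging during pacing.

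Size the project for both endpoints, replacing 16 with about 19 for two tests and allowing for batch effects. No general masking factor is established, so use these files to estimate it.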